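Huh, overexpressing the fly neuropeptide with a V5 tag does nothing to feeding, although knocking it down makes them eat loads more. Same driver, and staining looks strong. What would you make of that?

My first suspicion is that the tagged peptide is inactive. Strong V5 staining shows that the precursor is made, but says little about whether mature peptide is released. I'd consider these in order:

1. The tag disrupts activity or processing. Many fly neuropeptides need an amidated C terminus, which a directly attached tag blocks. Check where V5 sits relative to the signal peptide, cleavage sites and amidation glycine. The fix is an untagged precursor.
2. More peptide adds nothing. The receptor may be saturated, or firing may limit release. Try activating the neurons with TrpA1 at about 30 °C, alongside equally warmed parental controls.
3. The assay can't see a decrease. Fed flies eat little, so measure refeeding after 18 to 24 hours of starvation with water.
4. The knockdown is off target. Confirm it with a nonoverlapping RNAi or a mutant.

Check the construct map and try starved flies first, since neither needs new stocks. The decisive test is to compare tagged and untagged rescue from the same landing site, in a mutant or with RNAi-resistant constructs. If only the untagged version rescues, blame the tag. If both do, the peptide is probably needed to restrain feeding, with normal levels already doing the whole job.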